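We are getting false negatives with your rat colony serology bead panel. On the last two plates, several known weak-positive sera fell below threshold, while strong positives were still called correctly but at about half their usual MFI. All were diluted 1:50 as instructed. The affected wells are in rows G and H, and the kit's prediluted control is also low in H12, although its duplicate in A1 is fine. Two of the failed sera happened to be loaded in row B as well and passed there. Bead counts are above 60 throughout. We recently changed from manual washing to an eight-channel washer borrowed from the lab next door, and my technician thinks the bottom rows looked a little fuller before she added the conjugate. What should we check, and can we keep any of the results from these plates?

The washer's G and H channels are probably under-aspirating, leaving liquid that dilutes the conjugate and serum IgG that neutralizes it. The row B passes and low H12 control fit this.

1. Wash a spare plate with dyed buffer and compare residual volumes across rows.
2. If G and H retain more, clear their aspiration pins and check that the manifold is level, at the right height for your plate and magnet.
3. If residuals match, check for uneven dispensing, then the conjugate pipette.
4. Confirm the fix with weak-positive serum down a full column, washing manually until it passes.

Repeat everything in G and H, plus any earlier runs affected by this washer. Positives remain credible, and negatives in A to F are provisionally usable, but repeat borderline samples. If H12 fails the kit's acceptance criteria, rerun both plates before reporting.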